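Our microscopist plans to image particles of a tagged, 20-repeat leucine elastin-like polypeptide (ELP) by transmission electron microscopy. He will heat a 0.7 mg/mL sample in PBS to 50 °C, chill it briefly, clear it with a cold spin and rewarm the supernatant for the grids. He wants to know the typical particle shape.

His clearing spin could remove much of what he wants to see. Brief cooling to 5 °C redissolves far longer leucine ELPs, but leaves at least one tagged 20-repeat construct precipitated at this concentration. Since other groups' results are mixed, he should keep the pellet and compare it with the supernatant and unheated stock on a gel. Above roughly 0.4 mg/mL, he can minimize warm time, including at room temperature, and bath sonicate on ice before spinning. I recommend dropping the preliminary heating and making grids once the gel confirms recovery.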